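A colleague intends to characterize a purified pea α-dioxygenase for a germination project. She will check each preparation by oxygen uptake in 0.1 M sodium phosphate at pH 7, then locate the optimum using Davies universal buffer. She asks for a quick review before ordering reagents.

Both of her buffers contain phosphate. Purified cyanobacterial CalDOX and LepDOX are far less active in 0.1 M phosphate than in acetate or Tris at identical pH, and Davies buffer turns their pH 6–9 plateau into a lone, weak signal at pH 7. Whether phosphate slows the pea enzyme needs checking with otherwise identical pH 7 assays in phosphate and 0.1 M Tris–HCl. A clearly lower phosphate rate means buffer choice matters. She should order acetate (pH 4–6), Tris (7–9) and glycine (9–10), profile in each separately at 0.1 M, and check preparations in Tris–HCl at pH 7.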